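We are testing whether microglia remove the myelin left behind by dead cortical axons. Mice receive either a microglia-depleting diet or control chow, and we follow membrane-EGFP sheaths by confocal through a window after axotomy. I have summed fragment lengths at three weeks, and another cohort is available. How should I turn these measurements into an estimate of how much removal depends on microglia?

First establish that the spaces between fragments represent removal. Sheaths that have lost axons can retain thin, dim membrane between bright pieces, and confocal can fail to detect it. Your sums probably overstate removal. If depletion changes how sheaths thin, the error will differ between diets and could create or hide an effect.

Image the next cohort by two-photon excitation at 920 nm, starting at baseline. Optimize detection on sheaths already without axons, and apply the same criteria to both groups. Examine each apparent break slice by slice with the contrast turned up. Keep faint links in the trace, deducting only end shortening and signal-free gaps above roughly 1.5 µm.

Compute percent lost as 100 × (1 − current length / baseline length), and average within each mouse. The control mean minus the depleted mean estimates the effect of depletion.

Treat your existing lengths as likely lower bounds. There is no established correction, since the evidence is qualitative and two-photon detection also has limits. You can gauge your own bias by imaging intact and degenerating sheaths with both modes back to back.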